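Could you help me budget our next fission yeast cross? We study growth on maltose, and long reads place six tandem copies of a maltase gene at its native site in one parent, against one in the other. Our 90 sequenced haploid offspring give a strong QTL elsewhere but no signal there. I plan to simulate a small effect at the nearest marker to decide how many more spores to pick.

Count copies in your existing offspring before budgeting. Your simulation assumes faithful inheritance, yet arrays can contract without altering their markers, making a large effect look small. For all 90, divide deduplicated depth across the repeat unit by single-copy flanking depth. Estimate growth per copy, with confidence intervals, separately within each genotype at the strong QTL. That may answer your question already. For any further marker scan, calculate f as the difference in mean copies between haplotype classes divided by five, and multiply the sample required under faithful inheritance by roughly 1/f², assuming linearity.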